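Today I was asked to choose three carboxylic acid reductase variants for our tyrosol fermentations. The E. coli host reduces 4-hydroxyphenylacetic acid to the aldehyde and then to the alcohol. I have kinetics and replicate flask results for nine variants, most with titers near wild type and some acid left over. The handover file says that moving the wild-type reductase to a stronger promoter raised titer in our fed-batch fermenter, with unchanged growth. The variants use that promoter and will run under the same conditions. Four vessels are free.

Acid remains in a broth like this either because the reductase cannot consume it quickly enough or because the reductase outruns the next enzyme. In the second case, aldehyde builds up, hurts the cells and may be oxidized back to acid. Flasks can miss that because their flux is low, and when it is a live possibility, a slow variant with normal flask titer deserves a vessel.

The promoter result answers the question for this process. More reductase gave more tyrosol in the fermenter itself, and growth did not suffer. With aldehyde overload, I would have expected poorer growth or conversion. I can read the leftover acid in the ordinary way and choose fast enzymes.

First, I will remove any variant that grows poorly or makes clearly less tyrosol than wild type, using the scatter between flasks as my yardstick. Good kinetics are of little use if the enzyme fails in cells.

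Second, I will calculate v = kcat × S/(Km + S) for the rest and divide by the wild-type value. I do not know the acid concentration S inside the cells, so I will try several plausible values and compare kcat/Km as well. I prefer variants that stay ahead across the whole range.

Third, I will assign the three fastest to vessels, using flask titer to settle close calls. Wild type on the same promoter takes the fourth. I see no reason to spend a run on a slow variant here.

Fourth, I will follow tyrosol, residual acid and biomass through each fermentation, as we normally do. I am looking for more product and less acid while growth holds steady.

Finally, I will repeat the best strain alongside wild type in fed-batch to confirm that its advantage exceeds run-to-run variation. If it does, that variant becomes our production enzyme and the parent for any further mutagenesis.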